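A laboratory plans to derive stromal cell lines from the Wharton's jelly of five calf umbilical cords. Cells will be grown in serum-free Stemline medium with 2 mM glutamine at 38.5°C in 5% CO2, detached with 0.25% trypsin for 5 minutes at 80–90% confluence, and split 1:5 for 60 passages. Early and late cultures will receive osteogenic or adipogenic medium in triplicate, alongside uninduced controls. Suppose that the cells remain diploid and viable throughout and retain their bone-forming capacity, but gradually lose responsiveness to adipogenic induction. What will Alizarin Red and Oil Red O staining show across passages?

Let's imagine the staining has misled us and trace it backwards. Sixty 1:5 splits amount to roughly 140 population doublings, enough for a chromosomally abnormal clone to take over without uninduced wells revealing it. But our cells remain diploid, so gross changes in chromosome number are excluded. Smaller changes or selection remain possible and might explain the lost responsiveness, but they would not reverse the staining pattern.

Could Alizarin Red fool us? Osteogenic medium supplies phosphate, which can precipitate with calcium around dying cells, and uninduced controls lack that extra phosphate. To mislead us, such deposits would have to conceal a loss of bone-forming capacity. Here the cells stay viable and retain that capacity, so we have a real source of mineral throughout.

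We therefore expect Alizarin Red to show orange-red calcium deposits in both early and late osteogenic cultures, although not necessarily at identical intensity. Oil Red O should show red intracellular lipid droplets in early adipogenic cultures, then fewer positive cells and less lipid with increasing passage, becoming weak or absent if responsiveness is fully lost. Uninduced controls should remain essentially negative with both stains.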